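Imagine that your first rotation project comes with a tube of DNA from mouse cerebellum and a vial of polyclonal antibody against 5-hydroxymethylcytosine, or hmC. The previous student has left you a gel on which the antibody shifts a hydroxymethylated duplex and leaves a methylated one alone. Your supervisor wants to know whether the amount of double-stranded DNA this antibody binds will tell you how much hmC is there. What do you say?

You say that you need to look at both strands. A CpG has two cytosines, so an hmC may sit across from plain C, from methylcytosine, which we call mC, or from another hmC. An antibody can bind the last two arrangements and scarcely touch the first, even when you add plenty. Counting hmC bases will not predict that. Nor will the methylated lane on your inherited gel, since mC can assist binding without being a good target itself.

So here is what you do. First, make five labelled duplexes that differ only at a single CpG: hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C. Anneal them with the unlabelled strand in excess, because stray labelled strands could give you a false shift.

Second, include single-stranded hmC DNA as your positive control. Some antibodies bind single strands and fail on duplexes, and you want to distinguish that from a dead reagent.

Third, mix about 0.75 nanomolar probe with a few micromolar nonspecific competitor duplex and antibody at 1:100 and 1:200. Leave it overnight at four degrees Celsius, then run a cold native gel.

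Fourth, titrate the antibody, and in each lane divide the shifted signal by shifted plus free.

Now comes the comparison to remember. Put hmC/mC beside hmC/C. Each has one hmC. If they bind differently while mC/mC hardly binds, the opposite strand is influencing your signal. We know of this from just one polyclonal on short probes, and we do not know the mechanism, so measure it for your lot and sequence.

What about the cerebellum? To survey all its hmC, denature before immunoprecipitating, include an IgG control, and give up the pairing information. To enrich hmC/mC in particular, switch to the MECP2 methyl-CpG-binding domain carrying K109T, V122A and S134N. Run that capture also on DNA treated with T4 β-glucosyltransferase, which blocks the intended binding, and regard surviving peaks as possible background.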